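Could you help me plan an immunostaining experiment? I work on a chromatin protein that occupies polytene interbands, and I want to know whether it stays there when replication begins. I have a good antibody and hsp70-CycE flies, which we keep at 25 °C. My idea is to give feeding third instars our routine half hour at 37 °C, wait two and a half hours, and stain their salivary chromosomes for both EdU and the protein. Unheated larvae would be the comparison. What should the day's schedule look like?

Lower the bath to 35 °C. A 37 °C shock will induce replication, but nuclei start late and at scattered times, probably because transcription shuts down and recovers unevenly. By your planned dissection, nearly all might be labeled while sitting at different stages, so you could miss a brief departure of your protein. After 35 °C, they enter within roughly 20 minutes of one another.

1. Pick larvae that are about to pupate. Feeding animals are still endocycling, which would confuse your comparison. Older glands have largely stopped but can replicate once more.
2. Confine the larvae below the waterline in a damp tube with an air supply, and give them 30 minutes at 35 °C.
3. Return them to room temperature and start the clock.
4. On the first day, dissect at 60, 70, 80, 90 and 100 minutes, including unheated larvae of the same stage. Expect entry to begin near 70 minutes and be essentially complete near 90.
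5. Put the glands in PBS containing 4 µM EdU for 7–10 minutes. Fix at once, then spread and stain them.
6. Classify the EdU patterns. The earliest nuclei are dim, with a few dozen bright sites in puffs and other open regions and nothing in compact bands. Brighter paired stripes come next. Signal restricted to thick bands and the chromocenter suggests a leftover natural round.
7. Run the antibody comparison at the first time point when nearly every nucleus has an early pattern.

Keep the pilot, because those timings apply to SuUR mutants reared at 18 °C and yours may differ. Support for 35 °C is qualitative, and the exact optimum is unknown. Confirm your protein's behavior in naturally early nuclei too. If you later follow it into late S phase, use unheated larvae, since induced replication seems to stall midway and is hard to interpret beyond about three hours.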